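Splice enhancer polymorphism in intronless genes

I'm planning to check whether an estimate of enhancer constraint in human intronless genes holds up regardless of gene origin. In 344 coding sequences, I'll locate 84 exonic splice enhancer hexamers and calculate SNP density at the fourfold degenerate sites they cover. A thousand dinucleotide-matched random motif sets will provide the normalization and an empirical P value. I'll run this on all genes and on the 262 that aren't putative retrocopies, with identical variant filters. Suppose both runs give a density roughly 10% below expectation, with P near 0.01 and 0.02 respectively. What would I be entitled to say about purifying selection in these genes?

The detail to notice is that the effect stays at 10% while P moves from 0.01 to 0.02. Could dropping 82 genes produce that change, whichever genes they were? Keeping 262 of 344 widens the standard error by roughly 15%, assuming similar gene lengths. That takes a one-sided z score from about 2.3 to about 2.0, which is almost exactly your shift in P. With a thousand random sets, it is also only about ten versus twenty exceedances. The smaller sample therefore explains the slightly weaker significance and leaves the interpretation intact, because the deficit keeps its size and remains significant.

You can say that fourfold degenerate sites within these enhancer motifs carry about 10% fewer SNPs than expected from dinucleotide-matched motifs, that this supports modest purifying selection on them in intronless genes, and that the signal does not depend on including putative retrocopies. Since these transcripts are not spliced, the constraint points to some role for the motifs beyond splicing. Report both estimates, presenting the second as a robustness check on an overlapping set.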